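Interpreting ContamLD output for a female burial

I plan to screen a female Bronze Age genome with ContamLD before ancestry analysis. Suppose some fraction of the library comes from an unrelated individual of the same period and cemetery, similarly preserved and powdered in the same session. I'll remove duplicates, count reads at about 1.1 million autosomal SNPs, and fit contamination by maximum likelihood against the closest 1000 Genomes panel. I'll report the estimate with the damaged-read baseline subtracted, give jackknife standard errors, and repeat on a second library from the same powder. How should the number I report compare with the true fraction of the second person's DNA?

ContamLD relies on alleles at nearby SNPs being inherited together. Reads from a second person disrupt those associations, and the program estimates how much foreign DNA would explain the disruption. A mismatched reference panel or inbreeding can also shift the estimate, so the damage correction repeats the fit using only reads with ancient-type deamination and subtracts that value as a baseline. This assumes that damaged reads belong to the buried individual and that the contaminant is essentially undamaged.

Your contaminant breaks that assumption. Someone of the same age and preservation will have about the same damage rate, so their share of the damaged reads will match their share of the whole library. If they contribute 10%, for example, the all-read fit would give roughly 10% plus any panel bias, and the damaged-read fit would give about the same. Subtraction removes the real contamination along with the bias.

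Your reported number should therefore be near zero, give or take sampling noise, and could fall far below the true fraction. The jackknife errors measure variation across the genome and will not reveal this bias. A second library from the same powder contains the same mixture, so it should reproduce the falsely reassuring result.

Inspect the uncorrected and damaged-only estimates separately. If both are elevated, ancient contamination is possible, although panel mismatch could look similar. To separate these explanations, use the external correction, taking the baseline from an independently verified clean individual of similar ancestry. Also check for mixed mitochondrial haplotypes, bearing in mind that mitochondrial and nuclear proportions can differ, and for excess Y-chromosome reads, which would expose a male contributor. The most useful replicate is fresh powder from the same skeleton, prepared in a separate session.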